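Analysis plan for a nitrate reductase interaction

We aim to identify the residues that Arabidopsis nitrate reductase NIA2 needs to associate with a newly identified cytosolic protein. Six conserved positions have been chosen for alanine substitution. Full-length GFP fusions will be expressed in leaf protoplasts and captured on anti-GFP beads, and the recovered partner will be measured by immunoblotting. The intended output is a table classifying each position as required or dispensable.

A table based on partner recovery alone could list a position as required when its substitution merely promotes inhibition of NIA2. Phosphorylation at S534 permits inhibitory 14-3-3 binding, and a remote mutation might increase it. We have no evidence yet that this affects our partner, so we will test it directly.

1. After checking the numbering, we will build wild type, S534A and all six substitutions on both backgrounds, giving 14 constructs.
2. We will process them together under the same lighting and measure bait, partner and phospho-S534 in each precipitate. S534A will be the negative control for the phospho-antibody.
3. Signals will be divided by captured bait. Single mutants will be referenced to wild type and doubles to S534A, whose baseline binding may be higher.

Raised phosphorylation with restored binding in the double will be scored as probably regulatory. Partial restoration will be scored as possibly mixed. Only loss on both backgrounds will qualify a position as potentially required, pending folding checks. Enzyme activity will be reported separately because it cannot stand in for binding.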